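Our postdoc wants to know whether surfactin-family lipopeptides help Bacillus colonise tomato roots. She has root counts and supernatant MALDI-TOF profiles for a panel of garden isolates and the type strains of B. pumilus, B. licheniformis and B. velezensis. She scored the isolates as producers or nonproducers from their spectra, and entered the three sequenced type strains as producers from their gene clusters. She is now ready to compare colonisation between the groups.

Lipopeptide signals arise when a strain actually uses its cluster and the product reaches the sample being spotted. Her scoring can fail at both stages. The B. pumilus and B. licheniformis type strains can lack their signature lipopeptides while carrying the genes. Meanwhile, real pumilacidin producers may look negative in supernatant because most of the compound stays on cells. Strong bacillibactin signals there do not validate a lipopeptide negative. Mixing up the groups could conceal or create an association with colonisation.

She should rescore every strain from its own chemistry, with an established producer in each run. That means sampling LB, tryptic soy and glucose–glutamate cultures between about 8 and 72 hours, and adding surface extracts made in 50% acetonitrile with 0.1% trifluoroacetic acid. Positives need support from blanks, adducts and fragmentation. Negatives need a working control, a matching protein fingerprint and no detection throughout.

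Type status predicts neither outcome reliably, and the B. velezensis type strain is a producer. Culture scores may also differ from production on roots, which she should check directly.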